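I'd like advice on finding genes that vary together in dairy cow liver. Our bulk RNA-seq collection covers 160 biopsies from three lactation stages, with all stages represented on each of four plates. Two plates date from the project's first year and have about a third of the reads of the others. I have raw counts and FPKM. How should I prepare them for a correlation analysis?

The natural first move is FPKM and a PCA plot. In human tumours, however, many genes aren't proportional to library size, and scaled cohorts pooled across very different depths show false correlations and miss real ones. How much this affects cow liver isn't established, so check. Compute each scaled gene's Spearman correlation with raw library size, and compare the spread against repeated shuffles of library size. If it exceeds nearly all of them, try RUV-III, using each stage's plate averages as replicates. Keep that correction if dependence drops and stage differences remain.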